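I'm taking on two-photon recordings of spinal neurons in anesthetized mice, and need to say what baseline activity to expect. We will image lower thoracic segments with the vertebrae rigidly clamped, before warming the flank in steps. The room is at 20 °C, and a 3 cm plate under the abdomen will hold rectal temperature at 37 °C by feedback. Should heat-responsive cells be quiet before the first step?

Breathing motion is the familiar source of false activity, but the clamps should keep that small. I'm less comfortable with a little heater serving a whole body in a cold room. The smaller the area through which lost heat is returned, the further its temperature must rise above the core, and feedback will keep raising it until the core is satisfied.

Our plate touches skin that feeds the very segments I'll image. If it passes about 40–42 °C, some heat-responsive cells may already be active, and I would wrongly call their activity spontaneous. So I can't promise a quiet baseline.

In scanner cradles, floor heating alone can bring a mouse's underside to 44–47 °C while its back remains near 35 °C. Those figures needn't hold for our plate, so I need a measurement. After the rectal reading stabilizes, I'll place a thin calibrated probe between skin and plate, over the heating element and then near the edges. If any spot is above about 39 °C, I'll enclose the stage, warm the air to about 36 °C, and check that belly and back both sit close to core temperature.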